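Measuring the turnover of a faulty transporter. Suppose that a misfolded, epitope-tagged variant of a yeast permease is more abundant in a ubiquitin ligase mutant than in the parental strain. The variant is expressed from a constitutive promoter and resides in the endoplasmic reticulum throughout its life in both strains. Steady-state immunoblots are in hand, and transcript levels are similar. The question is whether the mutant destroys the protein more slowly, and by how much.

A standard cycloheximide chase suits this question. The drug can mislead when a permease's fate depends on returning from endosomes to the plasma membrane. It prevents detectable recycling of Fur4, for example, and can thereby make surface clearance look normal in a sorting mutant. This variant stays in the endoplasmic reticulum, so it has no endocytosed pool whose return could be blocked. Proceed as usual.

1. Grow both strains to mid-log phase in the same medium and at the same temperature, since growth conditions affect folding and degradation.
2. Add cycloheximide to 0.1 mg/ml, mix, and immediately withdraw the zero-time sample.
3. Withdraw equal volumes at 15, 30, 60 and 90 minutes. Chill each sample at once, pellet the cells and freeze them so that degradation stops.
4. Prepare all extracts together with protease inhibitors. Warm them in sample buffer at 37 °C, because boiling tends to aggregate proteins with many membrane spans.
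5. Immunoblot for the tag and for a stable loading control. Keep both signals within the detector's linear range. This matters especially for the mutant, whose stronger band could saturate and appear falsely stable.
6. Divide each tag signal by its loading control. Calculate the percentage remaining as 100 × corrected signal / corrected zero-time signal, using each strain's own starting value.
7. Plot the natural logarithm of that percentage against time. If the points lie on a line, its slope is −k, and the half-life is ln(2) / k.
8. Repeat with independent cultures and compare the half-lives with their uncertainties.

A reproducibly longer half-life in the mutant means that degradation is slower, although it does not show that the ligase acts directly on the permease. If more than half the protein remains at the end, report the half-life as longer than the chase. Prolonged translation arrest harms cells and makes very late samples hard to interpret.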